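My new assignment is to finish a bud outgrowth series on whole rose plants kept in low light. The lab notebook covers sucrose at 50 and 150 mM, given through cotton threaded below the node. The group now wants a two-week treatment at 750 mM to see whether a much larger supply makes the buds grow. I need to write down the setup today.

I cannot just reuse the cotton. Once sugar reaches 300 mM, it can crystallize along a wick despite wrapping, and poor delivery would masquerade as no effect. The dose stays and the route changes. At the bud's node, I'll remove all but the leaf's two innermost leaflets and immediately sink the cut rachis, its central stalk, into a tube of solution. I'll keep it submerged, recut 0.5 cm after a week, and track uptake by weight against an evaporation blank. This arm needs its own mannitol control and separate analysis.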